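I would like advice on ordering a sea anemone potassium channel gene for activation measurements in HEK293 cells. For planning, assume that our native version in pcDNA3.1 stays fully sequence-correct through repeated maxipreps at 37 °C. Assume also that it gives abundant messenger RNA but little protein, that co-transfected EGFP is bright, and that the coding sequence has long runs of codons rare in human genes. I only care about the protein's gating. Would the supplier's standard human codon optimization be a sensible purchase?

Yes, standard optimization suits this job. I would advise differently if the plasmid rearranged in bacteria, even in a strain for unstable DNA at 30 °C, while a control plasmid stayed intact. Poison frog NaV1.4 genes in pcDNA3.1 keep recombining after routine optimization, and they are stable when recoded to differ as much as possible from the original DNA. That remedy is known for those genes and is only something to try for others.

Your construct stays correct through repeated maxipreps, so you have no stability problem to solve. Bright EGFP shows that transfection works, and abundant RNA with little protein and many rare codons makes poor translation a reasonable suspect. Routine optimization is designed for that situation.

First, give the supplier your confirmed coding sequence and select human codon usage. Ask them to avoid the restriction sites you need for cloning.

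Second, translate the proposed design yourself and confirm that every amino acid matches. Keep the promoter, Kozak context and any tag the same as in your present construct, so that the comparison is fair.

Third, clone the gene into pcDNA3.1, grow it as usual, and digest and fully sequence the preparation you will transfect. Any new synthetic construct deserves that check.

Fourth, transfect equal amounts of native and optimized plasmid in parallel, each with EGFP, and include mock-transfected cells. Compare channel protein levels and current density, which is peak current divided by cell capacitance. This will show whether the new codons help, since folding or turnover can also limit protein levels. The mock cells matter because HEK293 cells have small potassium currents of their own.

Finally, once the currents stand clearly above that background, record your voltage steps and fit the activation curves. Go ahead and order the ordinary human-optimized gene.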